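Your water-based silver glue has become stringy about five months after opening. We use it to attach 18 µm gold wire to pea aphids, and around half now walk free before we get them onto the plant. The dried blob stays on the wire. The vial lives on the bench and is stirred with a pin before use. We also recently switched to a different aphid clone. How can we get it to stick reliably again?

The glue has most likely lost water, and a fresh vial is the surest fix. Stringy glue skins over before it can wet the aphid's back, so it grips the wire but peels off the cuticle. Your new clone may also be waxier, which would cause the same kind of failure.

To rescue the current vial, stir it right to the bottom, transfer a little to a small tube and mix in distilled water a few microlitres at a time. Aim for a smooth cream that forms a bead on a pin without trailing a thread. If it stays lumpy or rubbery, the binder has set and it needs replacing.

When wiring:

- Hold the aphid still with gentle suction, and stroke the attachment spot with a fine, barely damp brush to lift the wax. Let it dry before gluing.
- Put a small, fresh droplet on the back, near the front of the abdomen, and insert the wire straight away. A tiny loop in the end gives it more grip.
- Keep both still for a minute or two until the glue is dry, allowing longer if you have thinned it.
- Lift the aphid just above the bench for a few seconds to test the bond.

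To separate the causes, wire about ten aphids of each clone with the old glue and ten with thinned or fresh glue, if you still have both clones. Improvement in both points to the glue. If only the new clone keeps escaping, brush more thoroughly, then apply a thin first coat and attach the wire with a second droplet. Check that thinned glue gives a clean signal before starting a full run.

In future, work from a small aliquot and keep the main vial tightly capped, somewhere cool and away from lamps, without letting it freeze. Repeatedly opening it during wiring is usually what dries it out.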